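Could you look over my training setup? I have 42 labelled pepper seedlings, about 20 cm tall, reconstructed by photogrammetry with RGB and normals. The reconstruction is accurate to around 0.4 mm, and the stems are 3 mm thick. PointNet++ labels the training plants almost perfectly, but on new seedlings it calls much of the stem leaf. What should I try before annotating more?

Start with coordinate jitter far wider than your stems. The natural choice of 0.4 mm is only 0.2% of plant height and probably leaves the network free to memorise positions. Noise of about 8-22 mm wrecks the visible shapes but can add around 15 points of stem F1, perhaps because colour and normals then have to be used.

Reserve validation and final test plants. Scale each cloud to height one and store its normals. Every time you load a training plant, add a fresh, independent draw from N(0, σ²) to each coordinate, with clipping off. Keep colours, normals and labels as stored, and evaluate on clean clouds.

Run several seeds at σ = 0, 0.02, 0.04, 0.08 and 0.12, which for you spans 0-24 mm. Judge by validation stem F1, however bad the clouds look. Go higher if it is still improving, and settle inside the plateau.

Evidence for the size of the gain is limited, so check that validation loss has stopped climbing during training and confirm on your test plants.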